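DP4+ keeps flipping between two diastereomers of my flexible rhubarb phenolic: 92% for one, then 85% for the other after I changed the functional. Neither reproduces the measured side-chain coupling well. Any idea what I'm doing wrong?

My best bet is that your conformer populations are wrong. The poor coupling match points that way, and an error of just 1 kcal/mol changes a conformer's relative weight about fivefold. I wouldn't trust either probability yet.

Flexible phenolics often compute as folded, internally hydrogen-bonded structures that matter much less in methanol or DMSO. Inspect your dominant conformers, then check whether any rotamer or plausible mixture gives the measured coupling. If so, suspect the weighting. Reoptimize with SMD solvation and see whether the ranking survives removing the hydrogen-bonded conformers, treating this as a sensitivity test.

If staggered side-chain rotamers are missing, repeat the search with CREST or two force fields, including hydroxyl rotations. Keep about 5 kcal/mol initially and 3 kcal/mol after DFT, remove duplicates, and average the couplings themselves, never the dihedral angles.

Also check that your statistical parameters match the functional, because DP4+ is calibrated for specific levels. A standard choice is PCM/mPW1PW91/6-31+G(d,p) shieldings on gas-phase B3LYP/6-31G(d) geometries, so keep the SMD work as a separate check. Leave out OH protons and verify assignments by HSQC and HMBC, especially around diastereotopic methylenes. Compare the carbon-only and proton-only results too, since one misassigned signal can swing the verdict.

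If large errors persist at the same atoms in both candidates, revisit the connectivity and any untested diastereomers. DP4+ picks a winner even when every candidate is wrong. Make sure the measured splitting is first order, too.

Should it still flip, the shifts probably can't distinguish your pair. Measure two- and three-bond carbon-proton couplings and combine them with ROESY for a J-based analysis. If you have a suitable diol, making the acetonide from a milligram or so restricts the rotation and is often quicker than more computing.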